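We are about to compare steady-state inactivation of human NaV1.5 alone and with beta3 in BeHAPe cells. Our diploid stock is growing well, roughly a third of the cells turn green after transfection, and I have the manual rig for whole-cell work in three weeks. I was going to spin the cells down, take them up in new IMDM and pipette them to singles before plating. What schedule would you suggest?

Above all, replace that new IMDM with conditioned medium. Fresh medium and hard pipetting both raise blebs on these cells, which can block sealing. Today, start a flask in IMDM with 10% serum. A week after confluence, harvest its medium, filter at 0.22 µm and store at 4°C. One day after transfection, detach with Versene, then wash, resuspend and sparsely plate in conditioned medium, separating the cells through 10 µm mesh with minimal pipetting. Patch next morning, allowing each dish about 30 minutes in bath. Seal rates are unreported, so pilot first.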